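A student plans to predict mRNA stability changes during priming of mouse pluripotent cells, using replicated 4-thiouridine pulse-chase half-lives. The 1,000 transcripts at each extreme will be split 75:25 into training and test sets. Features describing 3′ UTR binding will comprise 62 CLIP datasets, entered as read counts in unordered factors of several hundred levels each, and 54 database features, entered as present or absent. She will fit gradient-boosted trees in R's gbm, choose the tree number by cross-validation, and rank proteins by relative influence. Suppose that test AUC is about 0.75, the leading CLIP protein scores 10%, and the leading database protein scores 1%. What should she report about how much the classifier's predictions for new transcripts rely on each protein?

I first need to ask what relative influence counts. In gbm, it sums the improvement from each feature's splits on the training data, whether or not those splits help with new transcripts.

Here the features have very unequal opportunities. A present-or-absent feature offers one split. An unordered factor with several hundred levels lets the tree sort those levels by outcome and choose the best division. With 1,500 training transcripts, many levels will hold only one or a few, so even meaningless read counts can produce large apparent improvements. That bias could easily account for a tenfold gap, and could reorder the CLIP proteins according to how many distinct counts they have.

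Does the validation protect her? Cross-validation limits the number of trees, but the retained trees still favour these factors. An AUC of 0.75 shows that the model has found some signal without showing which features supply it. Noise splits can move predictions while adding no accuracy, and rare or unseen counts transfer poorly to new transcripts.

I would have her report the AUC, but make no claim that predictions rely ten times more on the CLIP protein, or even that it ranks first. Its 10% is probably inflated, and the database protein could be as useful or more so. She should permute each protein's features in the 500 test transcripts, grouping strongly correlated ones, and report the change in predictions and loss of AUC. She should also refit with counts as numeric values, or with all features binary, before naming leading proteins.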